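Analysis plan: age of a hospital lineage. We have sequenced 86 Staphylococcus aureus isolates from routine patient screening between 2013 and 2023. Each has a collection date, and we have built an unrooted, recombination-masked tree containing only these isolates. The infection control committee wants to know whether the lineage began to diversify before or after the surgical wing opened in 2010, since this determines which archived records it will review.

The answer depends on the root, so we will estimate it together with the dates, running `bactdate(tree, dates, model="poisson", updateRoot=TRUE)` in BactDating on branch lengths in substitutions. We will then compare the root's date interval with 2010.

We will avoid rooting by root-to-tip regression, as TreeTime and ape's rtt do. Regression ignores shared ancestry and can misplace the root, forcing durations that contradict substitution counts. Even under a correct strict clock, roughly a fifth to two-fifths of such fits can fail diagnostics, against a few percent with joint estimation, although frequencies depend on conditions.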